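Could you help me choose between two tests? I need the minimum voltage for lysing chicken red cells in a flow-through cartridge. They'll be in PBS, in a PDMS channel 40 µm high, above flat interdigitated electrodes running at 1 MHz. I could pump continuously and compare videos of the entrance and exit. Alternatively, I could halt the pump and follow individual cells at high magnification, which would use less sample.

The thing to weigh is whether the cells get to settle within a field that differs sharply from point to point. An agent that displaces its targets as well as damaging them can deliver them to the very place where it does least harm. A quiet sample then reveals only how hard it is to kill something in that place.

With mammalian red cells under your conditions, negative dielectrophoresis drives stationary cells off the electrode edges and onto the centres. They persist there at voltages that give complete lysis when flow drags them across the edges. Nucleated chicken cells may have a different threshold, but I would suspect the same escape, which would show as rows of survivors along the strips. Halting the pump risks an overestimate, and waiting longer risks mistaking heat damage for electrical lysis.

Take your first option. Establish 1–2 mm/s and see that cells exit unpowered. Switch on at your top voltage and allow several transit times, each being channel length divided by speed. Look for an empty exit while cells still enter, with no buildup between. Work downward in 1 V steps until cells get through, cooling between runs and discarding any nearing 50 °C. Verify with effluent counts, and repeat across your speeds to get a curve of minimum voltage against flow.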